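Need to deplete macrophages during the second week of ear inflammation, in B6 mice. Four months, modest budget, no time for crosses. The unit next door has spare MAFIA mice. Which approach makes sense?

I'd take the MAFIA mice for a small pilot before committing. They are on B6, need no crosses and let you kill both resident and recruited macrophages after inflammation is established. The catch is that dendritic cells and Ly6G+ cells can be hit too, and systemic treatment can cause weight loss and peritoneal adhesions. Check that there are enough mice for the whole study and that your animal protocol covers them.

The usual regimen is AP20187 at 10 mg/kg intraperitoneally for five days, freshly made in 4% ethanol, 10% PEG-400 and about 2% Tween in water. Start on day 6 or 7, then maintain with 1 mg/kg every two or three days. Compare drug with vehicle in three or four mice each on days 10 and 14, weighing daily. I'd go ahead if ear macrophages fall by roughly 70% or more and the mice stay well, since sickness alone can reduce swelling. Add drug-treated wild types to the main experiment.

If supply or toxicity rules them out, use ordinary B6 mice with one of these:

- Anti-CSF1R (AFS98), around 400 to 500 µg intraperitoneally every two or three days, is my fallback. It is gentler, but costly, and removes residents better than fresh recruits.
- PLX5622 chow at 1,200 ppm avoids injections, but takes several days to work, which blurs your window.
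- Clodronate liposomes, 200 µl intravenously every two or three days, are a cheap way to cut monocyte supply, though not a specific one. They barely reach dermal residents, and local injection itself inflames the ear.

Whichever you use, count cells per ear with beads, gating out Ly6G+ (clone 1A8) and Siglec-F+ cells before identifying CD64+ macrophages, and confirm on sections co-stained for Ly6G. At least in virus-infected ears, Ly6G+ cells can dominate the second week and pass for macrophages, being mononuclear and positive for F4/80, CD68 and the MAFIA GFP. If they are plentiful and fall with treatment, add anti-Ly6G and isotype groups before crediting macrophages with any effect. Watch for a rise too, because a neutrophil influx after depletion can confound ear thickness, and leave FITC free for the GFP. A one-month pilot leaves time for the experiment and a repeat.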